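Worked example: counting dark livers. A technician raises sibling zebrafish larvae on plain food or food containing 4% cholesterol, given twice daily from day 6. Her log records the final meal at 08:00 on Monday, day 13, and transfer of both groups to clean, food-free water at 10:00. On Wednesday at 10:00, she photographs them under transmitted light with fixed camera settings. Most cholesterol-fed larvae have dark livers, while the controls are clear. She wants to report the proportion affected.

The ordinary calculation is appropriate here. For each diet, divide the number of larvae with dark livers by the number examined.

Such a count can mislead when larvae have eaten within about a day of imaging. Cholesterol-induced opacity strengthens over two days without food, so early scoring can overlook roughly a quarter to a third of responders. This log, however, shows that the larvae spent Monday morning to Wednesday morning without food. They have already had the 48 hours they need, and there is no reason to repeat the experiment or adjust the count upward. Waiting longer has no established benefit. Starvation can itself cause fatty liver, but the clear controls, kept on the same schedule, argue against that explanation.

The technician should therefore score the photographs she has. As usual, she can support the scores by dividing each liver's mean gray value by that of adjacent muscle, with lower ratios indicating darker livers, and confirm lipid in a subset with Oil Red O. She reports the proportions as fasting-associated steatosis at 48 hours.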